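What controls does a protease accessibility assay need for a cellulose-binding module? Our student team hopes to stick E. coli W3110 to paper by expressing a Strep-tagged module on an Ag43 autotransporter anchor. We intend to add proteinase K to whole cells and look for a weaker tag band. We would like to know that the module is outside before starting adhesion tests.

Most people would first blot OmpA and, if it survives, count all the missing fusion as external. That reasoning fails in E. coli MC1061 making nanobody-autotransporter fusions. There, OmpA can remain nearly whole while the protease consumes close to half of SurA, a soluble chaperone in the periplasm. A fusion can shrink by as much and still not stain on the surface.

How far this carries over to W3110 and your module is an open question, so begin with SurA included. Take two equal aliquots of one induced culture, add protease to one and buffer to the other, and finish both incubations with PMSF. Probe that pair for your tag, OmpA and SurA. Work out what proportion of each band is gone relative to the buffer aliquot. Separately, stain unpermeabilized cells with an antibody against the tag.

Should SurA fall substantially, run uninduced cells through the digest too before faulting the construct. Move on to the paper tests once the fusion is depleted clearly more than SurA and you can see the tag on the cell surface.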